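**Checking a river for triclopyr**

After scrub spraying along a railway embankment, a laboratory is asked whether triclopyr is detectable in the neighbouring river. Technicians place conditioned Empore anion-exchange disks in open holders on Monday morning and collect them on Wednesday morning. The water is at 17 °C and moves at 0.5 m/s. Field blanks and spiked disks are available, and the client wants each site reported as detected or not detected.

Bare disks can weaken and become difficult to process after roughly a week in a fast river, which is why long exposures need a protective membrane. These were submerged for two days, comfortably within the one to four days suited to screening, so ordinary analysis can proceed. Note their condition, dry them, and elute with 10 mL of 9:1 ethyl acetate/acetic acid. Remove all acetic acid by evaporation, methylate, and analyse alongside the blanks and spikes. With clean blanks and adequate recovery, report whether triclopyr was detected at each site.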